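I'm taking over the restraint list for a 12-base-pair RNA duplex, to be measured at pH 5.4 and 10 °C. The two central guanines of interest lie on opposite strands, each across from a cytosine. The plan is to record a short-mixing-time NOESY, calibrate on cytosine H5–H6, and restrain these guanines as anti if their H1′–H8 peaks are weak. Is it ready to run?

I'll be treating a small peak as proof of a long distance, which can fail when a site shuttles between well-populated states and its lines broaden. In a G–G mismatch, the bases can take turns being syn, dimming the diagnostic NOE until both look anti.

That requires a second arrangement of comparable stability. My guanines are on opposite strands, but they don't face each other. Each has a cytosine partner, and a G–C pair within an RNA helix is overwhelmingly Watson–Crick with the guanine anti. There is no substantial syn population for broadening to conceal.

A weak peak will therefore mean what it usually means, a separation near 3.7 Å. The plan is ready. I'll record the NOESY, calibrate as proposed, and apply anti restraints wherever the peaks are weak.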